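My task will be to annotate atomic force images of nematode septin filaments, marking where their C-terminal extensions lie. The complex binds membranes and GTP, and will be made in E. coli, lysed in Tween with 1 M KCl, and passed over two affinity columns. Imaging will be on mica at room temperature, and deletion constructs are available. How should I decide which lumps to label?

All I'll have is contours, and labeling by contour sweeps in anything that happens to share the shape. Histologists face this in bone grafts, where convincing "fat cells" can be fat-free holes, probably left by the implantation gel. Only staining tells them which they have.

My equivalent of leftover gel would be leftover bacterial membrane. Yeast septins seem to keep lipid through this sort of purification, in clusters as regular as domains. I should suspect the worm complex too, or I may label lipid as protein.

The deletions won't settle it, since an extension would take its bound lipid with it. So I'll test every construct directly, extracting with chloroform and methanol beside a buffer blank, then running thin-layer chromatography for phospholipids and Tween. Standards will set the detection limit, and a spike will show recovery. I'll also watch for lumps that merge or flatten into patches 4–5 nm thick. An extension gets its label only when the assays are negative and its lump stays near 1.2 nm³ per kDa, allowing for tip broadening.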